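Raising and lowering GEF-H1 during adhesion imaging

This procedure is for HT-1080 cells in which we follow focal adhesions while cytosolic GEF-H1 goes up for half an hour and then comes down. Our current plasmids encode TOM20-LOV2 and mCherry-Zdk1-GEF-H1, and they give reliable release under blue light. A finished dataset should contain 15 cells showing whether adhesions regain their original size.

1. Use an anchor with coiled-coil-flanked moxBFP between TOM20 and LOV2. The plain version suits one-way release, but tends to aggregate and recapture poorly despite LOV2's rapid reversion.

2. Pilot the complete exposure, because support for this redesign is limited to one cargo and cell line.

3. Mark at least 30 cells. About half may not recover even with the new anchor.

4. Illuminate near 427 nm at about 3 µW, calibrated against release, for 30 minutes. Step down three times over 10 minutes, then leave 33 minutes dark to give recapture time.

5. Photograph BFP last, since exciting it frees cargo again.

6. Read the minimum epifluorescence in cytosol away from the nucleus and crowded mitochondria, to avoid counting bound cargo. Correct for bleaching.

7. Score every cell as (released − final)/(released − initial). Look for values near one, restored mitochondrial labeling and any aggregates, because good release does not predict return.

8. Judge adhesion reversal only in recapturing cells, and report the number dropped. Leftover GEF-H1 could otherwise pass for adhesion memory.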